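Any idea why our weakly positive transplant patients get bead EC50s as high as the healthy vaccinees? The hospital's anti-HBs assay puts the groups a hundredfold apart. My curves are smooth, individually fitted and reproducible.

The likeliest cause is the individual fitting. On beads, weak sera can level off far below strong ones. Each EC50 is measured against that serum's own fitted maximum, so a curve topping out at 500 MFI can score the same as one reaching 20,000. Overlay both groups' raw curves with a blank and an anti-HBs negative serum, then work through these:

1. If the patients' curves plateau much lower, keep that height and don't force a shared top. Use area under the background-subtracted curve over one common log-dilution range, or log(antigen-bead/control-bead signal) at about 1:100, diluting further if vaccinees bunch at one ceiling. Report sera that barely leave background as below range.
2. If negative serum gives a similar curve, you're titrating nonspecific binding. Confirm with control beads and by preincubating with excess soluble HBsAg, which should remove only specific signal. Try a different blocker or preabsorb the sera.
3. If both groups' curves are high and overlap, and negatives are clean, check the dilution series. Carryover on tips can flatten differences, so change them at every step. Also check that any predilution was entered in the fit.

If the signal is specific and still disagrees, compare your antigen's subtype and source with the hospital's, and check that both assays used the same bleed, since immunoglobulin or plasma infusions can raise anti-HBs.

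I'd reanalyse before running anything new, checking both readouts against the hospital's values by Spearman correlation. Good agreement supports ranking. For mIU/ml, a vaccinee serum with a known hospital value makes a provisional standard, but only where dilution-corrected results agree across wells.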